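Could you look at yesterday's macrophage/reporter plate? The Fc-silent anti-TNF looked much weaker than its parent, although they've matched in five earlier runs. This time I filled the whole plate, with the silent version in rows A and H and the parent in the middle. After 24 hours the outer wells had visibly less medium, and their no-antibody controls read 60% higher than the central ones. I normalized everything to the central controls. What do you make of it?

This is almost certainly an edge effect. Evaporation concentrated the outer wells and probably stressed the cells, so normalizing to central controls made the silent antibody look weak. With a 60% higher baseline, true 50% inhibition would appear as just 20%.

Renormalize rows A and H to their own no-antibody controls and compare IC50s. If the curves converge, that supports the artifact, although I'd still exclude this plate from potency comparisons because antibody and position are confounded.

Repeat with both antibodies in alternating inner rows, with controls in each. Fill the perimeter with PBS (200 µL for a 96-well plate), let the cells settle for 20 minutes at room temperature, and top up the incubator's water tray. If the gap persists, try a fresh aliquot of the silent antibody.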